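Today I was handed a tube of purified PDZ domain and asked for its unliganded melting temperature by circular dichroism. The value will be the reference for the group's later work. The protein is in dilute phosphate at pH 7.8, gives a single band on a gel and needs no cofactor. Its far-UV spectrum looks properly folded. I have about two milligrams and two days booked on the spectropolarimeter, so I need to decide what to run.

I could simply heat it, but that would only give me an "as purified" value. Needing no cofactor doesn't stop surface histidines from collecting zinc during purification. Metal bound to the folded domain would raise its midpoint, and neither the gel nor the spectrum would warn me. I don't know how often that happens, so I'll test this batch.

I'll reserve half untouched. The rest gets an hour of gentle mixing with Chelex at 50 mg/mL, washed beforehand in buffer until the pH stops drifting. I'll treat the buffer separately, along with any peptide we use later. After removing the beads, I'll keep everything in metal-free plastic and remeasure pH and concentration.

Then I'll melt each half three times in an acid-washed cuvette, matching concentration and ramp, and calculate Tm(untreated) − Tm(treated).

If that clearly exceeds my scatter, I'll check that 1 mM EDTA reproduces the drop, a second treatment adds nothing, and one equivalent of zinc reverses it. Recovery would argue against resin damage. The group gets the treated value, with the treatment stated.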